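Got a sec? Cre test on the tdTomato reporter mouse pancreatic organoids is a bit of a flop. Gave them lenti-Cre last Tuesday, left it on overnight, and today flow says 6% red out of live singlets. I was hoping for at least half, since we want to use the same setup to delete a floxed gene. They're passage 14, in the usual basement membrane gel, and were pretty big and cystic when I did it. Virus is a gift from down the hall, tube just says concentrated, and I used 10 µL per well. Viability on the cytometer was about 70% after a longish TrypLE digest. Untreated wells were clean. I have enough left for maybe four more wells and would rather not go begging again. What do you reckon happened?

My bet is that the virus barely reached the cells, assuming you added it over intact domes. Lentivirus crosses gel poorly, and big cysts expose few cells. Low titer comes next, especially if the tube has been refrozen. The long digest may have skewed the count a little, but is unlikely to turn 50% into 6%.

I'd spend two wells' worth like this:

- Split first, then harvest small, growing organoids two or three days later. Remove the gel cold and use TrypLE for about 5 minutes to get tiny clusters.
- Put roughly 50,000 cells in 250 µL of complete medium with 10 µL virus, 8 µg/mL polybrene and 10 µM Y-27632.
- Spin at 600 g for an hour at 32°C, incubate for 4 hours at 37°C, then wash and embed. Keep Y-27632 on for three days and run flow around day five.
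- Use the other 10 µL for a dilution series on the same cells or a 2D Cre reporter line. Poor labeling in 2D points to weak virus.

If the stock is weak, sort and expand red cells, select if the vector has a resistance marker, or buy titered adeno-Cre. Freeze what's left in single-use aliquots. For the real experiment, confirm deletion by PCR, since the reporter often recombines more readily than the target gene.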